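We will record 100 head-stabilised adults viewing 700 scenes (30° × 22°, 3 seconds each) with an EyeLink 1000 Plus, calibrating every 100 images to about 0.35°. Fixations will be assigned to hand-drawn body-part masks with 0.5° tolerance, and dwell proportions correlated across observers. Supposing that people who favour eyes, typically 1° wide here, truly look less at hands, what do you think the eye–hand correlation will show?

The chin rest, calibration and masks each do more than their intended job. The rest permits slight slippage, and each calibration leaves an offset that persists through about five minutes of viewing. Pupil changes with scene brightness can add apparent gaze shifts. However, a 1° eye with 0.5° tolerance becomes a target about 2° wide, so errors near 0.35° should leave most fixations correctly assigned. Seven calibrations also average out some error. Poorly tracked observers could lose dwell on both eyes and hands, pushing the correlation in a positive direction, but reversing it would require tracking differences to rival real viewing preferences. That is unlikely with this accuracy and 35 minutes of viewing per person.

The tolerance also makes neighbouring masks overlap. This mainly exchanges fixations between eyes and other facial features, while hands are usually several degrees away. Occasional scenes with hands touching faces should contribute little.

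Finally, proportions share a fixed total, so extra time on eyes must come from somewhere. This favours negative correlations, particularly if eyes and hands occupy most of the denominator. Here, mouths, other head regions, torsos and limbs can also absorb the difference. The constraint limits claims about a specific avoidance of hands, but it would not conceal the supposed relationship.

The eye–hand correlation should therefore be negative, probably slightly weakened by measurement error. Its size depends on the true relationship. With 100 observers, a correlation beyond about −0.2 would reach conventional significance, and a true value of −0.3 or stronger would usually be detected.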